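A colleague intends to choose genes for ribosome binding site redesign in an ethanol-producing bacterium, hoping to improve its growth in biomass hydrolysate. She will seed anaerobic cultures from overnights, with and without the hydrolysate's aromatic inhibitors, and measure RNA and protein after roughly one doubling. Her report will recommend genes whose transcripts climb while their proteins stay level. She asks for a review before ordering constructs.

This screen could select genes that translate perfectly well. After one doubling, half the biomass is inherited, while the mRNA is fresh. Anaerobic E. coli shows such mismatches under aromatic inhibitors, in all likelihood from protein the control brought along. She should check her organism by resampling beyond fivefold growth and assaying one or two candidate proteins in both inocula. She could safely write, "Transcripts were induced without a detectable protein difference after one doubling." Writing "translation limits these enzymes" would go too far. Hold the construct order until both checks are in.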